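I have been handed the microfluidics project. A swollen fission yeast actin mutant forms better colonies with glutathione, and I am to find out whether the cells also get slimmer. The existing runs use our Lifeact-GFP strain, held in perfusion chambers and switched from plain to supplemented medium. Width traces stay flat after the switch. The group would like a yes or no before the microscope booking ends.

Before I answer no, I need to think about the strain. Lifeact alters actin dynamics and can partly correct a mutant's shape. My cells may have entered the chamber partly rescued, with little left for glutathione to fix. A before-and-after design cannot catch that, since the reporter is present throughout. Dispersed patches would not reassure me either, because shape can improve while they persist.

So this is what I need to do.

1. I will start with untagged cells, scoring septal width, septum curvature, septum number and calcofluor intensity separately. I will also measure growth in the chambers, since a plate benefit may not carry over.

2. The essential run compares wild type and mutant, each with and without reporter and glutathione, from independent cultures. Slimmer untreated mutants with Lifeact would mean suppression.

3. For each replicate, rescue is untreated width minus treated width, and masking is untagged rescue minus tagged rescue. I will report mean masking with a confidence interval. If the reporter shifts baseline or response, I will rely on untagged cells and see actin with phalloidin.

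4. Breakdown could also hide an effect, so I will delete a glutathione-degrading enzyme and measure growth across twofold dilutions. A higher required dose points to nutrition, stronger rescue suggests the intact molecule, and no change is ambiguous.

5. I will repeat the imaging in that background at an effective dose, including untreated double mutants, since the deletion alone might improve shape.

6. Finally, I will supply the breakdown products and separately delete the importer. Intact glutathione acting inside cells predicts poor rescue by the products and none without import.

The evidence for masking comes from one mutant, so I must test it in ours. If clearly swollen untagged cells grow faster and stay swollen, I cannot blame Lifeact.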